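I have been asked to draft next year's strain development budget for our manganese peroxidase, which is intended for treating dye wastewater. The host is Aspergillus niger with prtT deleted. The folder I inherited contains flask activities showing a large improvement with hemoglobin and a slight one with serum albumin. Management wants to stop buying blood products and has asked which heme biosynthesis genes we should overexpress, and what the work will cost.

Before I price any constructs, I need to know that the cells lack heme. The folder cannot tell me that. Hemoglobin also delivers grams of protein per litre, and soy or milk can match its benefit even after prtT is gone. Albumin is a poor mimic, so its weak showing could send us into a year of needless cloning.

I will put one short experiment ahead of the budget.

1. I will autoclave 50 g/L soy protein and skim milk stocks for 15 minutes. Hemoglobin gets filtered, because autoclaving would weaken my benchmark by half or more.
2. I will test doses around 5 g/L soy and 7.5 g/L milk, with matching hemoglobin doses. Other flasks will get no supplement, fresh hemin, or protein plus fresh hemin.
3. All cultures will contain 5 g/L casamino acids to reduce nutritional differences, and will run at 25 °C, initial pH 4.5 and 200 rpm.
4. I will measure activity on each of four days and subtract medium blanks.
5. For each day and dose, I will divide the gain from soy or milk over unsupplemented flasks by the corresponding gain from hemoglobin.

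A ratio around one or higher means that a cheap ingredient can replace the blood product. In that case I will budget for work on residual proteolysis and secretion. Disrupting the putative secretion regulator vsm1 is a candidate, though I would expect only about a third more activity. Protein stays in the recipe, so I must allow for any extra purification costs.

Heme genes get priority only if hemin raises activity, alone or on top of protein. Experience elsewhere is mixed, and poor solubility or uptake can hide a response, so I will repeat the comparison in our host with new stocks before signing off.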